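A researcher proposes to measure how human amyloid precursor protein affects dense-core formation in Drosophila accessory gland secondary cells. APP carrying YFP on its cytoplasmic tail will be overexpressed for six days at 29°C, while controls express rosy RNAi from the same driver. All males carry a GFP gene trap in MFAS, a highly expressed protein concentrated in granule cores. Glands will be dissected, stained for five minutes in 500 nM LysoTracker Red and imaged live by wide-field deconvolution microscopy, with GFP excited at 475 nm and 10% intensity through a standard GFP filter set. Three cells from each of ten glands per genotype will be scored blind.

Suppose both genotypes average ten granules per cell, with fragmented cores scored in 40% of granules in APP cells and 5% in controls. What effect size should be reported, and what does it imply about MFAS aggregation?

Because only the APP cells contain YFP, and a GFP filter passes much of its emission, I would first ask whether YFP puncta could pass for core fragments. They would need to approach the cores in brightness. As a rough estimate, a 3 µm core containing 0.1 to 1 mM GFP-MFAS holds one to ten million fluorophores. A surrounding membrane of 100 µm², carrying 100 to 1,000 APP molecules per µm², holds only ten to a hundred thousand, each excited well below its peak at 475 nm.

That puts YFP at a few percent of the core signal or less. It might add faint rims or puncta, but it is unlikely to make an extra third of the cores look broken. The unchanged granule count also argues against extra YFP compartments being scored. Imaging APP-YFP glands without the gene trap at identical settings would confirm this.

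I would report a 35 percentage point increase in fragmented cores, an eightfold rise from about 0.5 to four granules per cell, with uncertainty calculated across glands. APP-YFP overexpression disturbs the assembly or maintenance of MFAS aggregates as a single core without changing granule number. MFAS still aggregates, and this score does not measure the amount aggregated or demonstrate direct binding to APP.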